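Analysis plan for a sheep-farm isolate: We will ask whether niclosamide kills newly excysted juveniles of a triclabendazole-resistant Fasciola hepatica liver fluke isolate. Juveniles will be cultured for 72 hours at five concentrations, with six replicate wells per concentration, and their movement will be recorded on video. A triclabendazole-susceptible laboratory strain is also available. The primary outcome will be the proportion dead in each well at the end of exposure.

Death will be assigned by viability staining of the filmed flukes. In cultured, newly excysted juveniles of the Italian strain, niclosamide stops all movement, yet most stain as alive after three days, even at about a thousand times the concentration that halves movement. It remains to be seen whether the farm isolate shares this response. If it does, scoring stillness as death would greatly overstate killing.

**Controls.** Each plate will carry solvent-only wells of the farm isolate and a killed control. For the latter, we will first try 40 µM triclabendazole for 72 hours on the susceptible laboratory strain, since the drug cannot be relied on to kill resistant flukes.

**Staining.** Immediately after the final video, the flukes will be washed three times with phosphate-buffered saline at 37°C. Fluorescein diacetate will be added to 0.5 µg/mL and propidium iodide to 4 µg/mL, in 60 µL per well. The former gives green fluorescence with enzyme activity, and the latter stains membrane-damaged cells red. Both channels will be imaged after 20 minutes at 37°C in the dark.

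**Acceptance.** Solvent controls must be green and killed controls red. If either fails or staining is ambiguous, the stain will be corrected before survival is estimated.

**Calculation.** Green-only flukes will count as viable and red-only flukes as dead. Percentage dead will be 100 times the red-only count divided by the total imaged in that well, with ambiguous individuals listed separately. Treated and solvent groups will be compared using wells as the replicates.

**Reporting.** Video results will appear as motility inhibition. Motionless green flukes will be reported as immobilised but viable at 72 hours, without a prediction of their later fate. Wells with movement data alone will have survival entered as "not determined". We will conclude that niclosamide kills this isolate only where stain-confirmed deaths exceed the solvent control across replicate wells.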